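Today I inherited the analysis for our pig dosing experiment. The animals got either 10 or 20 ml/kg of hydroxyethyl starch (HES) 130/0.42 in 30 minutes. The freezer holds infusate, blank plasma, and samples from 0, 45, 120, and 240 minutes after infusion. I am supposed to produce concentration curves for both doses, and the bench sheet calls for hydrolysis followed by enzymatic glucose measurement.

The label "0 minutes" could mislead me. By then, cleavage and elimination have been running for half an hour, and most of the rise in degree of substitution (DS) has occurred. Since the enzyme counts only unsubstituted units, infusate calibration would understate both curves from their first points.

My workup will be hot alkali, ethanol precipitation, acid hydrolysis, and neutralization, including for standards. Each hydrolysate gets the enzymatic assay plus o-toluidine for total glucose, and I will plot the latter. It will probably sit about 15–30% higher at 0 and 240 minutes alike, although the evidence is too narrow to make that a correction factor.

For controls, I want an unsubstituted fraction near 0.58 in the infusate, and matching assays in freshly spiked, ice-cold blank plasma digested without delay. I must not force agreement at time zero.

Finally, I will compute DS = 1 − U/T from unsubstituted and total glucose before conversion to HES. Each dose gets two separate comparisons: infusate against time zero, and time zero against later draws.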